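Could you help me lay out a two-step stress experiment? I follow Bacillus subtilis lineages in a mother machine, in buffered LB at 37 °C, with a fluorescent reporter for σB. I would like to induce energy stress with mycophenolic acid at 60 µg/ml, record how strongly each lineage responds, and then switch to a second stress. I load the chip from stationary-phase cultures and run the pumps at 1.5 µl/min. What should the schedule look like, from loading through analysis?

The usual schedule scores cells within an hour of adding the stressor, but with mycophenolic acid that is hours too early. It suits 40 µM CCCP, whose transient response is half-maximal in about 20 minutes. Your drug needs about 190 minutes to get halfway and then stays high, probably because it acts indirectly by depleting guanine nucleotides. Plan around that plateau.

1. Time a dye front from the switch to the cells. At your flow rate it may take about 50 minutes. Subtract this delay from every intended arrival time.
2. Allow 10–12 hours after loading for uniform exponential growth, and record baselines.
3. Run the drug alone, imaging every 10 minutes for at least 10 hours. Calculate (mean signal − baseline)/(maximum − baseline), and find when it stays above roughly 0.9.
4. Deliver the second stress on that plateau. If you cannot run a pilot, allow 6–8 hours and lean late, bearing in mind that this range is extrapolated. For an eight-hour exposure and a 50-minute delay, switch at −50 and +430 minutes.
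5. Average each lineage's last four to six frames before the challenge, here +420 to +470, and subtract its baseline. Confirm that the mean trace is flat across them.
6. Include DMSO and ΔrsbP controls, and measure elongation, since prolonged nucleotide depletion may affect survival by itself. If ytvA is intact, add an imaging-only control, because blue light can activate σB.
7. Compare averages with and without dying cells and crowded channels, which create false peaks. For survival analysis, decide exclusions using only frames from before the challenge.

These timings rest on one setup with ytvA-deleted cells. Pulsing can occur on agarose pads, and reporter maturation may conceal fast pulses, so repeat the pilot whenever you change dose or platform.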